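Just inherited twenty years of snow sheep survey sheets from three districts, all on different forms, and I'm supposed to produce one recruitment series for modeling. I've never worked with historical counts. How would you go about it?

I'd aim for lambs per 100 ewe-like animals (ewes, yearlings of both sexes and indistinguishable young rams), calculated by district before combining. It's usually the one definition that every form can support. Pool even where a form lists yearlings separately, because an unknown, varying share often gets recorded as ewes anyway.

1. Scan everything and list each form's classes. Ask past observers what the columns meant, especially where yearlings went.

2. Enter the sheets as written, one row per group where possible, with date, area, method, observer, effort and sheet number. Keep blanks, zeros and unclassified animals distinct. Try a few sheets per form first, and double-enter about 10%.

3. Convert to common classes in a script, so that every decision is reversible.

4. Use the best-covered season. Summer ratios mostly reflect production, while late-winter ratios come closer to recruitment.

5. Plot each district, marking changes of form or method, since jumps there are suspect. Flag surveys with fewer than about 30 ewe-like animals or over 20% unclassified.

6. Fit a beta-binomial model of lambs versus ewe-like animals, with district and method effects and a random year effect. The fitted odds are your ratio. Weight districts by abundance if known, report intervals, and rerun without flagged surveys.

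If districts disagree or barely overlap in time, keep separate series or use the best one as your index. Give the modeler the denominator definition too, because treating it as adult ewes will understate recruitment. With R as lambs per ewe-like animal, female lambs are 0.5 × R × (adult females + 2 × yearling females), all at the same census. Yearlings count here even though they don't breed, and the 2 restores the males that a female-only model omits, assuming surveys encounter yearlings of both sexes equally.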